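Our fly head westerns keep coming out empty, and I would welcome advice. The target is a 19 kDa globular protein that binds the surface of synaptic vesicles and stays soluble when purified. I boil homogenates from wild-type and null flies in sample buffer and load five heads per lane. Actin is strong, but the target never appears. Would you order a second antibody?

Changing antibodies is the usual response, but it will not help if boiling is removing your signal. That can happen even to soluble, membrane-associated proteins, though how often is unknown. Check first by sonicating fresh heads of both genotypes on ice with protease inhibitors. Add reducing sample buffer, then hold half at room temperature for 10–15 minutes and half at 95 °C for 5 minutes. Run equal loads together straight away. A band found only in unheated wild type means your antibody works and you should drop the heating step.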